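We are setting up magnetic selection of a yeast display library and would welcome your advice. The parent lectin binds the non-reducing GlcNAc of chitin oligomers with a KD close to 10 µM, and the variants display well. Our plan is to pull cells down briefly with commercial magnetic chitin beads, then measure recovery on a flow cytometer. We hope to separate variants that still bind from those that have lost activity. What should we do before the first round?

Give the beads a limited chitinase digestion first. Otherwise even functional clones may escape the magnet, because avidity cannot help when reachable chain ends are too sparse.

Run a time course with an endo- and exochitinase mixture to create new ends, then wash out enzyme and competing sugars. Measure recovery of parent and non-displaying yeast at each time point, keeping untreated beads as your reference. Use the shortest digestion that clearly separates the strains while leaving the beads intact and magnetic. This pilot matters because the evidence covers only one lectin and bead source.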